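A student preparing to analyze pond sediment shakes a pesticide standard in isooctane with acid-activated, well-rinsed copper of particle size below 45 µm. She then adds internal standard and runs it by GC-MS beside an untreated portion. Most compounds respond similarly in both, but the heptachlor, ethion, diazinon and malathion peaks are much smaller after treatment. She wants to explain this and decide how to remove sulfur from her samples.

1. When does the standard warning about copper overstate pesticide losses?

It misleads when applied to coarse, activated, well-rinsed granules, which typically spare nearly nine tenths of these pesticides in chilled solvent.

2. Does that exception cover her experiment?

It does not. Particles below 45 µm are fine powder, exactly what EPA Method 3660B cautions against for these compounds. Degradation by copper is the sensible reading.

3. How should she proceed?

She should follow the usual advice, replacing the powder with another cleanup, such as tetrabutylammonium sulfite or gel permeation, and verifying recovery with spikes.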